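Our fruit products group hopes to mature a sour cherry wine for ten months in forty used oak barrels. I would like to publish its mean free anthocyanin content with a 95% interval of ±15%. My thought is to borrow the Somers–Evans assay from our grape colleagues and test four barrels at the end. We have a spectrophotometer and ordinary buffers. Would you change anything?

I would let a small pilot choose the number. In low-anthocyanin Touriga Franca grape wine kept a year in new French oak, that assay's anthocyanin values have a between-barrel coefficient of variation (CV, standard deviation/mean) of 30–50%, about ten times that of color intensity. It is an open question whether cherries in used wood do the same. If they do, four barrels would give you something like ±60%.

Around month nine, collect two independent samples from each of six matched barrels. Run Somers–Evans in triplicate, with each barrel's samples on separate days. Test them also by the pH-differential assay, which compares absorbance at pH 1.0 and 4.5 and can give CVs of 3–10% in other barrel-aged red grape wines.

At a Somers–Evans CV near 10% or below, stay with it and use five barrels. If it is higher and paired samples differ as much as barrels, improve handling and daily consistency, then repeat. Where pairs agree, try pH-differential first if only Somers–Evans is widely spread, and add barrels if both are.

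Finally, solve n = (t × CV/15)² for your chosen assay, using Student's t at n − 1 degrees of freedom, and sample that many barrels.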